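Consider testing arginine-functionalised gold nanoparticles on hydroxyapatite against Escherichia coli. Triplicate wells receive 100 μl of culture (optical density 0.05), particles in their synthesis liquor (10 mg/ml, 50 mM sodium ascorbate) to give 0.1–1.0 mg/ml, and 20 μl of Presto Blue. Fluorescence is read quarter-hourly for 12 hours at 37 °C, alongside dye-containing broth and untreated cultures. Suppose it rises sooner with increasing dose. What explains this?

Let's start with what we measure. Presto Blue contains resazurin, which becomes fluorescent resorufin when reduced. An earlier rise could mean more active bacteria, but a chemical reductant gives the same signal, so we need to follow everything entering the well.

To reach 0.1–1.0 mg/ml, we dilute the stock between a hundredfold and tenfold. That also delivers a nominal 0.5–5 mM ascorbate, rising in step with particle dose. Ascorbate readily reduces resazurin, which is present at roughly tens to hundreds of micromolar. Even if much of the ascorbate oxidised during synthesis or storage, we would probably have enough to convert a substantial share of the dye. Neither the broth blank nor the untreated culture contains liquor, so neither reveals this.

Could the gold catalyse dye conversion under repeated illumination? Brief reader flashes supply little light, and dye breakdown would tend to lower fluorescence. Gold surfaces may speed reduction, but they still need an electron donor, which brings us back to ascorbate.

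So the likeliest explanation is direct dye reduction by carried-over ascorbate. We cannot infer growth stimulation, and the particles could even be killing bacteria beneath that signal. To confirm, we run cell-free wells containing the suspension, particle-free liquor or washed particles at matching doses, expecting the liquor alone to reproduce the early rise. Then we repeat the experiment with washed particles and dose-matched blanks, checking survival by colony counts.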